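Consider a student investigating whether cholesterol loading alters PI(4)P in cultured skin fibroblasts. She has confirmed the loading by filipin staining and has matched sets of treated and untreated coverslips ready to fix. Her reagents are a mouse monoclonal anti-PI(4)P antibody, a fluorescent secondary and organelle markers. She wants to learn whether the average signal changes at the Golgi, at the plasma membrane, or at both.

The detection reagent determines how many preparations are needed. With purified SNAP-P4C, warm paraformaldehyde and glutaraldehyde fixation followed by ice-cold 0.5% saponin reveals surface, Golgi and endosomal pools together. Anyone who divides samples between detergents for that probe gives up within-cell comparisons unnecessarily.

This student is using an antibody, however, so the conventional division is correct. She should assign coverslips from each treatment to two sets. The Golgi set is fixed in paraformaldehyde and briefly permeabilized with digitonin. The plasma membrane set is fixed in paraformaldehyde with glutaraldehyde and stained in the presence of saponin on ice. Both receive primary and secondary antibodies, followed by post-fixation.

In each set, she outlines the relevant compartment using its marker, measures mean intensity and subtracts background. She then divides the treated average by the untreated average from the same protocol, imaged at identical settings, and repeats this with independent cultures. The two resulting fold changes answer her question. They should be reported separately, since brightness under one preparation is not comparable with brightness under the other.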